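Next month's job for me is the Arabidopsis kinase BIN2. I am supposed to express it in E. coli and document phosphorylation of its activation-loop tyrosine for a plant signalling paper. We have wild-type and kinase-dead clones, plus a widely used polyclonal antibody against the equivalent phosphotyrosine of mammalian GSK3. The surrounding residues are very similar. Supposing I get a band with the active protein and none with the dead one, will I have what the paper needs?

I will have shown that the band depends on kinase activity. The dead protein lacks all its autophosphorylation, so its lane would look the same whether the antibody bound the loop tyrosine or another one.

There is a precedent for taking this seriously. The phospho-HIPK2 (Tyr361) antibody, borrowed to report Tyr321 of DYRK1A, still detects the Y321F mutant of the truncated rat protein expressed in bacteria. It probably binds other autophosphorylated tyrosines. That doesn't establish the same behaviour for BIN2 and my antibody, but I cannot assume specificity on the strength of a similar epitope and wide use.

So I need to work in this order.

First, I make a BIN2 mutant with phenylalanine in place of the target tyrosine, so that the position cannot accept phosphate. The kinase-dead clone cannot stand in for it.

Second, I express wild type, kinase-dead and the new mutant in our own strain under identical conditions.

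Third, I blot equal amounts of the three next to each other and compare the site mutant with the kinase-dead background.

Fourth, if the site mutant is above that background, I treat the antibody as not site-specific. I won't take the difference from wild type as the true loop signal, because removing the tyrosine might have sent phosphorylation to places that wild type hardly uses.

Fifth, if the site mutant is down at background, I check whether it still autophosphorylates elsewhere. Changing a loop tyrosine can weaken a kinase, and I could have made what amounts to a second dead control. Only if it still modifies other sites does the lost band support naming the residue.

Either way, the antibody remains useful, since a band in wild type alone tells me BIN2 folded into an active form. I'll order the mutagenesis primers now and draft the result as "tyrosine autophosphorylation of BIN2".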